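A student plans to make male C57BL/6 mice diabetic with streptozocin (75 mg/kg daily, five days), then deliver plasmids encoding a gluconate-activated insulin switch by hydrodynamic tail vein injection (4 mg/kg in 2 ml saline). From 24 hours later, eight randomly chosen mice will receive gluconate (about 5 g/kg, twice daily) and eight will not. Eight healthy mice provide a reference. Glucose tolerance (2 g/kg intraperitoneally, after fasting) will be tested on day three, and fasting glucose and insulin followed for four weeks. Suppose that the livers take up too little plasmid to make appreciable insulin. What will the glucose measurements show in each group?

If this experiment gave a misleading answer, the likeliest hidden step would be the gluconate dosing. Only one group receives it, and all of those mice also carry the switch, so any direct effect on glucose would be confounded with induction.

Gluconate can be phosphorylated and enter the pentose phosphate pathway, so some of its carbon could become glucose. However, it is not simply reduced back to glucose, and some is excreted. A 25 g mouse would receive about 250 mg daily, against roughly 2 g or more of dietary carbohydrate. Any contribution should be small and upward, and glucose oxidase assays do not read gluconate as glucose. To mimic a working switch, gluconate would have to lower glucose by many millimoles per litre. That would probably require enough gut upset to curtail feeding, which should show in the animals' weight and condition. Hydrodynamic injection can also disturb liver metabolism briefly, but both diabetic groups share that.

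You should therefore expect the two diabetic groups to look essentially alike. As rough estimates, both will have fasting glucose around 15–30 mM, depending on fast length, against 5–9 mM in healthy mice. On day three, both will start high, climb higher and remain elevated at two hours, while healthy mice peak at 15–30 minutes and return towards baseline. Both diabetic groups will stay hyperglycaemic, with low insulin, over the four weeks, correctly showing no benefit from treatment.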